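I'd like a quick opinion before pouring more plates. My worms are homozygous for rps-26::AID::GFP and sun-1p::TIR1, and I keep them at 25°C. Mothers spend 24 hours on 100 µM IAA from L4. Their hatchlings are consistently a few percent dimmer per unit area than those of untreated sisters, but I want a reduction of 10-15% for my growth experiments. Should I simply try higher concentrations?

Yes, go ahead and titrate. Extra auxin can be futile when the driver leaves hatchling protein untouched, as can happen with gld-1p. You already have sun-1p, which acts in the germline and early embryo, and your hatchlings respond, so no new strain is needed. Try 150, 250 and 400 µM beside untreated controls, keeping the same timing. Compare background-subtracted GFP per area at hatching and take the lowest dose that reaches your target, probably near 250 µM. Then measure growth 2.5-6 hours after hatching, before the larvae recover.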